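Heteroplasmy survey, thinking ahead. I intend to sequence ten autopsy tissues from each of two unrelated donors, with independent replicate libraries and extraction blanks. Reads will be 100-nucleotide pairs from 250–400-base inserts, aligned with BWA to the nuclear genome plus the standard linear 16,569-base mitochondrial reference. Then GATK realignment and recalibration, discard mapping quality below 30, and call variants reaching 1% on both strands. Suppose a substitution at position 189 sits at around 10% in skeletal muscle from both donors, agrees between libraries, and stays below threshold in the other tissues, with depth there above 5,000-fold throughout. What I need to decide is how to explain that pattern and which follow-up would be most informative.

Position 189 is close to where the circular genome is cut to make the reference, so I first wonder about alignment. A 100-nucleotide read covering it starts no earlier than about position 90, and therefore never crosses the cut. Its mate sometimes will, or will map to the far end, which could cost some pairs. But to create 10% from less than 1%, that loss would have to favour one allele more than tenfold, and only in muscle. The junction affects both alleles and all tissues much alike, and depth remains above 5,000-fold. Realigning to a rotated reference is a cheap check, but I expect little change.

Could nuclear copies of mitochondrial sequence supply the reads? Muscle has thousands of mitochondrial genomes per cell, so a nuclear copy would contribute far below 1% and would show more clearly in tissues with fewer mitochondria. Contamination also fits badly, since it would have to select muscle in both donors and would bring other haplotype markers with it.

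I would therefore explain the pattern as real, recurrent, muscle-specific heteroplasmy, most likely A189G, a recognised age-associated variant in skeletal muscle. It lies near the heavy-strand replication origin, making somatic mutation followed by a replication advantage in muscle plausible. Two donors cannot separate that from a high local mutation rate or expansion of inherited traces, and below threshold does not mean absent elsewhere.

My most informative follow-up would be a sensitive targeted assay, such as digital PCR, on muscle and a comparison tissue from many donors spanning a wide age range. That would confirm the variant independently and test whether it accumulates with age. If it does, I would then assay single fibres, where high levels in scattered fibres would point to clonal expansion.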